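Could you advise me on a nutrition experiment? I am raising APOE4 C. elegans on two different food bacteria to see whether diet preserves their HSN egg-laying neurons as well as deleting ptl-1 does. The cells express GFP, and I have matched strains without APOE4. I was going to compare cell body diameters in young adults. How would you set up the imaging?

Measuring cell bodies is customary, but ptl-1 deletion makes them look larger without increasing bagging, spoiling your benchmark. Instead, sterilize with FUdR from mid-to-late L4 and, on adult day 3, compare the fraction of proximal axons showing extra right-angle kinks, atypical diagonals or anterior hooks. Although these resemble guidance defects, they accumulate during adulthood. Tally blebbing, beading and loss separately, confirming missing cells by DIC. Evidence is limited to one laboratory, so check that both scores follow bagging in unsterilized siblings on each diet.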